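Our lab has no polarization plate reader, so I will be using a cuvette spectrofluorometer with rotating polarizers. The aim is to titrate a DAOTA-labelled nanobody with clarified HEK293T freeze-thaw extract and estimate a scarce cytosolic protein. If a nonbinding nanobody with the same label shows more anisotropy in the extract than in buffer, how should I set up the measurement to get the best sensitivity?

Incubate the extract with nuclease for 1.5 hours at 37 °C before you clarify it. With DAOTA nanobodies, HEK293T freeze-thaw extract keeps a high background after centrifugation, and this step lowers it. Using a cuvette changes nothing about the sample, and realigning polarizers will not remove what the extract contributes. That contribution is probably due to soluble nucleic acids, which might slow tumbling through viscosity or might bind the probe.

Follow the complete recipe first, scaling it up to fill your cuvette.

1. For every 1.5 × 10^7 cells, use 300 µL of PBS (pH 7.2) containing 5 mM MgCl2, Triton X-100 and protease inhibitors. Freeze and thaw three times.
2. Divide the extract into three tubes. Leave one on ice and put the second at 37 °C without enzyme. Put the third at 37 °C with UltraNuclease at 2 µL per 10^7 cells. Wait 1.5 hours.
3. Clarify all three at 20,000 × g for 20 minutes at 4 °C.
4. Bring the supernatants to the same measuring temperature. Read your nonbinding nanobody in each, and in buffer, with the usual G-factor correction.
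5. Confirm, for example by western blot, that the incubation leaves your target intact in the supernatant.

The extra tubes matter because the incubation may do some of the work itself. If only the enzyme tube falls, nucleic acids are implicated. If both warm tubes fall equally, the incubation is implicated, possibly through the cells' own nucleases. If none falls, look into failed digestion, viscosity from other cell contents, optical background and nonspecific binding.

You should see an improvement, though not necessarily down to the buffer value. Keep total extract constant through the titration by mixing your sample with treated, target-free extract. Read replicates of that target-free extract with the specific probe, and set your detection threshold at their mean plus three standard deviations.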